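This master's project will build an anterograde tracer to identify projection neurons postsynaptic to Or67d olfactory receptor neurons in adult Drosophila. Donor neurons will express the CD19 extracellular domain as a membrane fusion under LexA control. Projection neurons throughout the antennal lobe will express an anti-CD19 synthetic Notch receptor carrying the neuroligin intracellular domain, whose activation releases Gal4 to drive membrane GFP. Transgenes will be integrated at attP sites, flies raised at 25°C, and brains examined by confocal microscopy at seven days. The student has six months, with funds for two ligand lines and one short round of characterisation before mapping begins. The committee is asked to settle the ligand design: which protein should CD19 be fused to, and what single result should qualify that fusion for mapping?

The simplest design would put CD19 on a generic membrane carrier such as CD4, giving abundant surface ligand. Synthetic Notch, however, responds to contact, whether or not a synapse is present. Or67d axons pass other glomeruli on their way to DA1, so ligand along their shafts risks labelling projection neurons they merely touch. The neuroligin tail should favour postsynaptic placement of the receptor, but cannot be assumed to exclude it elsewhere. The ligand therefore needs presynaptic targeting.

Bruchpilot marks active zones precisely, but is cytoplasmic and cannot display CD19. Neurexin reaches the cleft, but its overexpression risks altering the connections being mapped. Syndecan offers steady surface display, with less assurance of confinement to terminals. Neuronal synaptobrevin concentrates at terminals, and its luminal C terminus faces outward after vesicle fusion. Its weakness is that much of it remains inside vesicles, so surface ligand could be limiting. Spontaneous release and seven days of reporter accumulation make that a tolerable risk, and one that the second funded line can cover.

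The qualifying result must then distinguish synaptic labelling from mere activation. Ligand staining at terminals shows neither accessibility nor specificity, and GFP somewhere in the lobe could reflect passing contact or receptor leak. The known anatomy supplies a sharper test, because Or67d neurons converge on DA1 while the receptor is available throughout the lobe. Neighbouring uniglomerular neurons thus serve as internal negatives. Multiglomerular cells that enter DA1 may be true partners and should not count as failures.

The committee should choose CD19 fused to the C terminus of neuronal synaptobrevin, with a syndecan fusion built alongside as the fallback. The qualifying result is reproducible GFP in DA1 projection neurons, absent from siblings lacking ligand, with no induced labelling of uniglomerular neurons serving other glomeruli. Confidence is moderate that this fusion will pass, and high that this is the right test.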